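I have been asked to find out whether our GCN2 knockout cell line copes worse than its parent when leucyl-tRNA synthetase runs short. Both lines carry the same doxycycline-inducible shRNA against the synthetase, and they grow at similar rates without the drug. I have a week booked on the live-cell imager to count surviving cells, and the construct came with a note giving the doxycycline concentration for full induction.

I should titrate the doxycycline and compare the lines where the parent is only mildly affected. The synthetase is essential. GCN2 may help a cell through a partial shortage, but it cannot charge tRNA itself, so full induction could kill both lines alike even if GCN2 matters.

First I will run a dilution series on the parent, from no drug to full induction, holding seeding density and exposure time constant. I will pick two concentrations that give a small but reproducible drop in viable cells. Both lines then get those doses, alongside identically treated nontargeting shRNA controls.

For each line, I will calculate loss as 1 − (viable count with synthetase shRNA / viable count with control shRNA) and compare losses across independent replicates. I also need qRT-PCR, because equal doxycycline does not guarantee equal knockdown.

This reasoning comes from limited evidence in worms, so my pilot has to establish the useful range in cells. If both lines collapse together, I will lower the dose before calling GCN2 dispensable.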